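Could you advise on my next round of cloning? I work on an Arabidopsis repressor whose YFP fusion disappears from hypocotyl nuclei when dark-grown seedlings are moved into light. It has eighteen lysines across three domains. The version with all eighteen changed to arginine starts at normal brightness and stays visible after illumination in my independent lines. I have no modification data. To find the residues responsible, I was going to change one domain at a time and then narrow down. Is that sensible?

Yes, make the three domain mutants. That strategy misleads when additional arginines cancel the benefit of a stabilizing one, possibly by unsettling a fold, so that the protein disappears although the right lysine was changed. Your most heavily substituted version starts at the normal level and survives illumination. Stabilization thus shows through even with every change present, and you have no reason to begin with eighteen single mutants.

Image the three new constructs beside the wild type and your lysine-free version, using seedlings of the same age and identical light treatment. Record brightness before transfer, then score the fraction of nuclei still fluorescent in each independent line. Divide whichever block consistently persists. Once you suspect one residue, compare it alone with the rest of its block. If no domain is sufficient, combine domains in pairs, as lysines in different regions may be interchangeable.

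For the final mutant, confirm normal localization and, if the repressor binds chromatin, normal recovery after photobleaching. Showing that ubiquitin attaches at that position will take a biochemical experiment.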